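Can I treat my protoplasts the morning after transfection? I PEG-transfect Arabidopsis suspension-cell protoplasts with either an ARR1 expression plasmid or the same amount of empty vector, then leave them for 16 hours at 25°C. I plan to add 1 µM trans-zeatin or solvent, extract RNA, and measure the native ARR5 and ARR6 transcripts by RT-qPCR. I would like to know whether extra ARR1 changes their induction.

Most people would keep the overnight rest and run an ordinary relative-expression analysis, and that is right for your experiment.

A long rest causes trouble when the readout is light from a transfected cytokinin-responsive luciferase plasmid. Enzyme made without hormone builds up and probably conceals the response. That assay calls for luciferin at about 6 hours and hormone an hour afterward.

You are measuring transcripts from the cells' own genes, so no pool of reporter enzyme contributes to your signal. Those genes remain inducible after 16 hours.

Tomorrow, divide each transfection between hormone and solvent, and harvest both after the same exposure. For each sample, subtract the Ct of a stable reference gene from the target Ct to get ΔCt. Then calculate ΔΔCt = ΔCt(treated) − ΔCt(mock). Fold induction is 2^(−ΔΔCt), provided both primer pairs amplify with close to full efficiency.

Compare ARR1 with empty vector across independent transfections. Show the solvent-only expression levels too, since extra ARR1 may raise its targets before you add any hormone.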